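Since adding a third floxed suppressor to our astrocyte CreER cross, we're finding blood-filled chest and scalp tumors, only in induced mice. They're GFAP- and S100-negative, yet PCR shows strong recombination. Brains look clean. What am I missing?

My best bet is angiosarcoma from CreER activity outside astrocytes. A GFAP-CreER driver can recombine in rare skin endothelial cells, which could have stayed silent until the third deletion. This may vary by line, so check yours. PCR confirms recombination, but not cell identity.

- Get H&E, ERG and CD31 on existing tumors. Atypical positive cells lining blood channels would confirm angiosarcoma.
- If only normal vessels stain, ask a pathologist about another hemorrhagic sarcoma, adding SOX10 and desmin.
- To find the source, stain scalp, chest wall and mediastinum from reporter mice for CD31 and ERG shortly after induction. Find vessels first, then check a few thousand endothelial cells for reporter, since rare positives are easily missed.

Clean brains may just mean these tumors outrun gliomas, so check brain recombination too. The practical fix is intracranial 4-hydroxytamoxifen or GFAP-Cre virus, with another validated driver as the fallback. Meanwhile, agree on earlier endpoints with your vet, because these tumors can bleed suddenly.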